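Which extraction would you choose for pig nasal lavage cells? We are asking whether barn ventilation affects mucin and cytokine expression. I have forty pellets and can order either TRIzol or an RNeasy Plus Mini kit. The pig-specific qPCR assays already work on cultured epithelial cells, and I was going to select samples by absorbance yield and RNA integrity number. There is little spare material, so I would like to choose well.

**Accepted answer:** Choose RNeasy Plus, and buy mixed 0.5 and 1.0 mm ceramic beads too. Nasal pellets include bacteria, which probably resist ordinary lysis. Their DNA can then evade the gDNA eliminator and make your yield look better than it is.

Put roughly a million cells in 350–600 µL RLT Plus, with enough to cover bead retention, and vortex with the beads for 5 minutes. After 1 minute at 12,000 × g, transfer the supernatant to the eliminator and continue without DNase. You need both parts, because beads release the DNA and the column captures it. Beads with TRIzol can still leave you needing repeated digestions that degrade RNA.

This rests on sparse human sputum evidence, and lavage needs validation. Extract a few split pellets with and without beads, and run universal bacterial PCR directly on the RNA. Include a water control, since polymerases can contain bacterial DNA.

Bacterial RNA will remain and confound integrity numbers. Instead, amplify about 75 and 400 bp of one pig housekeeping transcript. With similar efficiencies, a larger Ct(long) − Ct(short) means more degradation.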